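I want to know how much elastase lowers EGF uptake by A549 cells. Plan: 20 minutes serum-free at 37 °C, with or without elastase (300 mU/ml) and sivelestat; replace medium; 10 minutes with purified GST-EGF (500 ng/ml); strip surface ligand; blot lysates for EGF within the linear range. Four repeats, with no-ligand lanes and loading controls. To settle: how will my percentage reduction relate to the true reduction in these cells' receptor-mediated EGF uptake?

After surface stripping, the GST-EGF band represents ligand taken into the cells, and ten minutes allows little time for lysosomal degradation. With a linear blot and loading correction, the ratio of bands is therefore a ratio of uptake.

Some ligand will also enter in bulk fluid, which the no-ligand lanes cannot reveal. If that were a large share of the signal, it would make the percentage reduction too small. However, 500 ng/ml of a roughly 32 kDa fusion is about 15 nM. A cell drinking roughly tens of femtolitres in ten minutes would take in a few hundred molecules, whereas EGF receptors on A549 cells should bring in something like tens of thousands. A contribution of a few percent at most would barely move the result.

The measured percentage should therefore closely match the true reduction in receptor-mediated uptake at this dose and time, within blot-to-blot scatter. Calculate 100 × (1 − elastase/control) from the background-subtracted, normalised bands in each repeat, and report the mean and confidence interval. Rescue by sivelestat would tie the reduction to elastase's proteolytic activity.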